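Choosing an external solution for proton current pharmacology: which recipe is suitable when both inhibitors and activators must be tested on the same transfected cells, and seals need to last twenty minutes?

I'd use 100 mM HEPES, about 75 mM TMA methanesulfonate and 2 mM MgCl2, brought to pH 7.5 with TMA hydroxide and to about 300 mOsm. Pair it with a similar pipette solution containing 1 mM EGTA and buffered with MES or Bis-Tris at pH 6.5, and expect reversal near -58 mV. The heavy buffering limits pH drift, and magnesium supports the seal. Leave EGTA and EDTA out of the bath: in HEK293T cells they can shift activation negative enough to hide an activator.

Trace zinc can make a metal-binding compound look like an activator, so compare plain bath, compound, 1 mM EGTA and both at matched pH. Losing a hit in EGTA doesn't rule out direct action, so follow up with a binding assay and the H140A mutant, which binds zinc poorly. Apply zinc itself last, at 10 to 100 µM without EGTA.

If seals don't last, form them in ordinary saline with 2 mM calcium before switching, and raise magnesium to 3 or 4 mM. If you need calcium throughout, add 1 mM CaCl2. In the EGTA aliquot, 2 mM leaves about 1 mM free, though zinc removal is weaker and the pH needs readjusting. NMDG is a good substitute for TMA, and a sodium saline without chelator suits proteins that need more physiological conditions.

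Choose a test pulse that activates about a quarter to a third of the maximal conductance, so changes show in both directions, and repeat it every 15 to 20 seconds. Run a few cells with vehicle alone for the full twenty minutes to measure drift.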